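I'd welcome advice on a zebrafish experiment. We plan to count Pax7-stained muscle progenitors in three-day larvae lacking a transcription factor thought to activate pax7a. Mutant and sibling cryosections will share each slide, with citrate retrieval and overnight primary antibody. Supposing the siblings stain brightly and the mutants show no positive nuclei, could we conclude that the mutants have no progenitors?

Most people would ask whether the staining run failed, but bright siblings on the same slide would dispose of that.

My concern is that your manipulation may reduce the very substance by which you recognise the cells. Anything left with too little gets filed as something else. Some blood analysers, for example, identify neutrophils by an enzyme that they release during isolation, so depleted neutrophils are logged as another cell type.

Your mutation could likewise leave progenitors looking like ordinary Pax7-negative nuclei, turning a reduced population into an apparent zero. In fish this is only a suspicion. In Six1/2/4/5 knockout mouse fetuses, though, citrate and Triton work for littermates yet miss mutant cells, probably because each has less PAX7. Detecting them takes acetone at −20°C for 10 minutes and 10 minutes of air-drying before blocking.

Try that on adjacent mutant sections, with and without citrate, beside your usual stain and no-primary controls. Use the best for both genotypes, and check an independent progenitor marker. Until then, write only "no Pax7-positive cells were detected under these conditions".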